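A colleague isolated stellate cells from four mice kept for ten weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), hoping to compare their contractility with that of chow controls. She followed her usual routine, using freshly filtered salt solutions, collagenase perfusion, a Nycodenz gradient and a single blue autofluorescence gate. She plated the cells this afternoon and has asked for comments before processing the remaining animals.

The most serious omission is antibiotics during isolation. Her diet cultures may all become contaminated while her controls stay clean, because bacteria have probably reached the liver from the intestine before dissection. Fresh solutions do nothing about that.

For the remaining animals in both groups, every buffer except the initial EGTA should carry penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. That includes the gradient and the staining and sorting buffers. Her medium should contain antibiotics as well, since some bacteria may survive. These are working doses, untested for effects on week-long cultures.

She should watch today's plates daily beside a well of buffer alone. Growth restricted to the diet plates would implicate the tissue, which liver 16S qPCR can check.

Her single gate may also pool quiescent cells with enlarged, easily damaged cells that remain packed with droplets despite fibrosis. She can separate these by their green emission under 488 nm excitation, using chow to set the boundary. They seem to be stellate but share macrophage features, so she should co-stain for desmin, CD45 and F4/80, avoiding green labels.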